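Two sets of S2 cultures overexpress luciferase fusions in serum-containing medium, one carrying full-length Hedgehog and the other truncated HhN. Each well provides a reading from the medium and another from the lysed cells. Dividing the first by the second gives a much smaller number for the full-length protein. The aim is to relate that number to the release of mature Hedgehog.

Supply both cultures with water-dispersible cholesterol, starting at 1×, for five days before induction and throughout expression. The reason follows from where the light originates.

Full-length Hedgehog begins as precursor, P, which reacts with cholesterol to yield mature cellular protein, M. Some mature protein becomes secreted protein, S. Fly cells must import sterols, so when expression outruns the supply from serum, P accumulates inside them.

If the forms are equally luminescent and only mature protein exits, the measured ratio is R = S/(M + P). A lysate blot for the signalling domain gives f = M/(M + P). Hence R = f × S/M, and the desired quantity is S/M = R/f.

Thus f = 0.5 halves the apparent release without any change in membrane retention. Division estimates the bias, but relieving the shortage actually produces more mature protein. Titrate cholesterol to the lowest dose where f plateaus in healthy cells. HhN needs no cleavage, so its R should not rise. It also traffics differently, so comparing it with R/f does not give anchor strength.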